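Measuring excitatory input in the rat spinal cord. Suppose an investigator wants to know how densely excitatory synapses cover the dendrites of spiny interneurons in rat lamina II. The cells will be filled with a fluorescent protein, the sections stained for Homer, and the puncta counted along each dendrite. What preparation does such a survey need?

First test Homer on the chosen cells. In mouse dorsal horn GRPR neurons, many synapses stain very weakly despite brighter neighbours and undiminished Homer1 mRNA. Whether these rat cells behave similarly is unknown.

Stain fill-only sections for Homer and glutamatergic boutons, including a filled population known to stain well. Choose bouton-facing spines with Homer hidden, then score them. If both populations stain poorly, troubleshoot the staining. If target spines are more often faint or blank, switch markers and validate the replacement. If nearly all stain clearly in both, count with Homer.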